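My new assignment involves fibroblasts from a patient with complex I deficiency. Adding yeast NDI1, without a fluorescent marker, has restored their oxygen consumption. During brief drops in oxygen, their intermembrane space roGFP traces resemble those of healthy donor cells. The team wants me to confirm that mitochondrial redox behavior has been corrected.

I cannot confirm that until I look in the matrix, which NDI1 faces. In glomus cells, it appears to reverse the hypoxic fall in matrix ROS while leaving the intermembrane signal looking normal. Fibroblasts may differ, so I must measure the direction.

I will put matrix roGFP into patient and donor cells, each with and without NDI1. For each cell, I will calculate background-corrected F400/F484 during hypoxia minus its baseline value. A reversible increase found only with NDI1 would mean that respiration has recovered with an altered ROS pattern.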